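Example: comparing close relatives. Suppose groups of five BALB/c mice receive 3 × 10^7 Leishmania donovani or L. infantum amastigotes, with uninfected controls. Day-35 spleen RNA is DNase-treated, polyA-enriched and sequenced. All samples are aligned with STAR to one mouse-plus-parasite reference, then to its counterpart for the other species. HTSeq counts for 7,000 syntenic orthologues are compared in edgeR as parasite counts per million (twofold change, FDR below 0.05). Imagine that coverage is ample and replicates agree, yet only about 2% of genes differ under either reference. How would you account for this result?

Besides expression, your samples differ in parasite sequence and possibly in burden. Reads from the mismatched species may align less well, and that error would not cancel within one comparison. However, these genomes are very similar, and mapping bias should shift or reverse when you swap references. Getting about 2% either way argues against a large effect, particularly if the same genes change in the same direction. Burden is handled by scaling to parasite counts, given ample coverage, although this also conceals any uniform change in RNA per parasite.

Gene length could matter because counts per million does not correct for it. Here, though, each gene is compared with its orthologue over the same annotated interval in each run, so length largely cancels. Creating a hit would take a roughly twofold difference in countable length, which should be rare among such close syntenic orthologues.

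I would read this as real conservation: only about 140 of 7,000 genes differ by your criteria. These are closely related parasites at the same life stage in the same host tissue, and Leishmania transcribes its genes polycistronically, with little gene-specific transcriptional control. The exceptions plausibly reflect gene dosage or RNA stability. Smaller shifts, differences in translation and genes outside your orthologue set could still distinguish the species.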